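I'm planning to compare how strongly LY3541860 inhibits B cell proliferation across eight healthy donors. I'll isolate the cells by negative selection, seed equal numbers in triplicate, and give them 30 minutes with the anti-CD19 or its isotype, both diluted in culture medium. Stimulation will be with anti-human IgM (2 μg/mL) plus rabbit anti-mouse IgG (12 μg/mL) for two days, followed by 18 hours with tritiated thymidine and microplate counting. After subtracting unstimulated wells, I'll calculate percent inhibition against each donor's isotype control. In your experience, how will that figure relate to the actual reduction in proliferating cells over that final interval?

I have no bench experience of my own, but we can follow what a B cell goes through. It arrives resting and, after negative selection, with its receptors largely untouched. Over 30 minutes its CD19 becomes coated, and the antibody stays present when IgM is cross-linked. If the signal is strong enough, the cell spends the first day or so growing and starts copying DNA around the second. Your pulse at 48 to 66 hours therefore catches the early rounds of S phase.

Could that cell take up less label while cycling normally? It would need the antibody to alter thymidine transport, thymidine kinase or its nucleotide pools independently of the cycle. To mimic 50% inhibition, labeling per replicating cell would have to halve. Thymidine kinase does fall when activation is blocked, but that is because the cell isn't entering S phase, which is what you want to measure. Both antibodies arrive in the same medium, so neither should bring competing thymidine, and any radiation stress during the pulse is shared. A large labeling artifact is unlikely.

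The cell also meets rabbit anti-mouse IgG, which might cross-react with the anti-CD19 and cluster it. That reagent is there to cross-link the anti-IgM, presumably a mouse antibody, and any diversion of it should be similar with a matched isotype. Extra CD19 clustering could alter the biological response, but the counts would still report that response faithfully.

I would expect your percent inhibition to track the real reduction in proliferating cells roughly one for one, so 60% inhibition means about 60% fewer cells replicating DNA during those 18 hours. Strictly, it measures total DNA synthesis, so it doesn't distinguish fewer entrants from delayed entry or cell loss. Provided each donor's isotype wells are well above unstimulated background, the comparison is sound as planned.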